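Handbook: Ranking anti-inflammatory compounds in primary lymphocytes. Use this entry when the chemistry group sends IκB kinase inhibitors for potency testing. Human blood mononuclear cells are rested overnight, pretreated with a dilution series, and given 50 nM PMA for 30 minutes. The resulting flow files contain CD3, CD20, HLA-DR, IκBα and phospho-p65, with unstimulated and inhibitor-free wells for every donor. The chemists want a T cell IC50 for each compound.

It is common to assume that only some T cells respond without ionomycin, and to normalize to whatever fraction moves. That can let a faulty stimulation pass and distort the IC50. PMA by itself should activate NF-κB in essentially all T and B cells.

1. Inspect the inhibitor-free PMA well first. Both lymphocyte populations should lose IκBα and gain phospho-p65 as a whole, because protein kinase C can drive IκB kinase unaided.
2. Hold the plate if a large T cell subset stays put. Check PMA, temperature and fixation, since failed stimulation mimics inhibition.
3. Use medians from the entire CD3 gate, because fully shifted peaks can still overlap baseline.
4. Calculate percent inhibition as 100 × (PMA only − PMA with compound)/(PMA only − unstimulated), then fit against concentration. This scales each donor to their own response.
5. Check monocytes separately with 100 ng/mL ultrapure LPS, since they show no robust PMA response here.

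These expectations rest on few donors, so pilot your own preparation first.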